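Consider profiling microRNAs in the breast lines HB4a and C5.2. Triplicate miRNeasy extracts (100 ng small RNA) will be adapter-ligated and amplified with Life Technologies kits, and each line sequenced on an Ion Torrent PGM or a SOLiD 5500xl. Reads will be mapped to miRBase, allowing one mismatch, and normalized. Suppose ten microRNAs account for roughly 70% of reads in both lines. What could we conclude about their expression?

The natural reading is that expression is very uneven in both lines, with a few abundant microRNAs dominating the pool and a long tail of scarce ones. The top ten average about 7% of reads each, while the remaining species, probably several hundred, share 30%.

Could the platform have produced that picture? Adapter ligation and amplification favour some sequences, often by severalfold and sometimes much more, and the two instruments have different error patterns. Triplicates and normalization do not remove these preferences. They can reorder the leading species, move some into or out of the top ten, and change the exact percentage. To overturn the broad conclusion, however, they would have to create the dominance from a fairly even pool. Cellular microRNA abundances span roughly four or more orders of magnitude, so strong skew is expected before any library is made. Changing instruments is much more likely to reshuffle that skewed distribution than to flatten it.

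The broad reading therefore holds: a small group of highly expressed microRNAs dominates in both HB4a and C5.2, and the ten leaders are good candidates for that group. The 70% is their share of reads, and should not be quoted as an exact share of molecules. The conclusion concerns the shape of each profile, so it does not require the same ten to lead in both lines or imply that their individual levels are equal.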